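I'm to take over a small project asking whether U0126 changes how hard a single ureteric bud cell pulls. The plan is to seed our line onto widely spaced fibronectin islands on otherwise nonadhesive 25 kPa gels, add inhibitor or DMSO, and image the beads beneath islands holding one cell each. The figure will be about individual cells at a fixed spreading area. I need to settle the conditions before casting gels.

This line and drug make me think about coverage. Grown as sheets on 25 kPa gels, the inhibited cells pull less than controls at roughly 80% confluence and more at closure, since control traction is almost threefold lower there and theirs stays level. For a general claim about sheets, I would need each group in each state.

But every cell I measure will sit alone on its island. It can't touch a neighbor, and there is no sheet to close. Heavier seeding would just occupy more islands or put several cells on one, and I would exclude those. There is no second confluence to add, and my claim stops at single cells.

So the ordinary comparison is right. I'll use one passage, one gel batch and one island size, with equal attachment time and exposure. I'll confirm that each chosen island holds one fully spread cell, image the beads before and after detaching it, and calculate root mean square traction over its footprint. I'm going ahead with two conditions, repeated on independent days.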